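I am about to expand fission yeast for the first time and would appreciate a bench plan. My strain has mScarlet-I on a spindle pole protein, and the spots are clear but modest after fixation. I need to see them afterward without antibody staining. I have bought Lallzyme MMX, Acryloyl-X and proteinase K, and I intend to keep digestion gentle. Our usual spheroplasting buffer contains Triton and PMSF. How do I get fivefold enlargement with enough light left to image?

Make a new buffer containing neither PMSF nor Triton. Lallzyme carries a weak protease, and when proteinase K is gentle, the two appear to share the job of breaking up the fixed cell. PMSF looks protective, but it can leave your yeast compact or misshapen. Leaving out Triton is the better safeguard, because Lallzyme takes little fluorescence from unpermeabilized cells.

On the first day, fix in 3.2% paraformaldehyde plus 0.1% glutaraldehyde for 10 minutes. Rinse with PBS, then twice with pH 5.8 citrate/phosphate containing 1.2 M sorbitol. Suspend roughly 6 OD units in 1 ml of this buffer with 100 mg/ml Lallzyme, and give them two hours at 30°C. Check that this concentration suits your lot. After two rinses in PBS with 1.2 M sorbitol, leave the cells overnight in the same solution with 0.1 mg/ml Acryloyl-X.

Meanwhile, find out how active your proteinase K really is. Measure tyrosine released from casein with Folin reagent at 660 nm against standards. If the stock is half as active as labeled, you need 6 nominal U/ml to deliver 3.

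The next day, rinse and cast your gel with 0.05% fresh glutathione to shield the tag from radicals. Adding more just softens it. Apply an effective 3 U/ml proteinase K for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl, then transfer to water.

Expect to keep roughly half your signal, with cells and nuclei both about five times wider. Hourglass cells still have wall, while small cells at the gel bottom probably need more proteolysis. The PMSF effect has not been widely confirmed, so run one tube with it if you want to see how your strain responds.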